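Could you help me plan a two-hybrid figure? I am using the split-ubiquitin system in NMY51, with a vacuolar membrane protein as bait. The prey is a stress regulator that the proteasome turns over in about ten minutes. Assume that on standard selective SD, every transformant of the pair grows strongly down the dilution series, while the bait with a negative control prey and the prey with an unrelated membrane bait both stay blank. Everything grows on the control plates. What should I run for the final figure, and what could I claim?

The detail that matters is that your pair grows strongly on standard plates while both negative controls stay blank. That is a clear, controlled signal, so ordinary plates are right for the figure.

A prey with such a short life would deserve extra work if the result were negative. Growth assays can miss a partner that the proteasome destroys quickly. Tco89 with Rts3, for example, gives no signal on ordinary plates but does give one with MG-132, DMSO and SDS in the agar, probably because the mixture stabilizes Rts3. In your case, enough prey survives to switch on the reporter, and there is no missing signal to recover.

Here is the plan.

1. Pick several independent transformants of the test pair and of each negative control. Include a known interacting pair to show that the batch of plates works.
2. Grow them in SD that selects for both plasmids. Wash the cells and adjust them to the same density, so that differences between spots do not reflect the inoculum.
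3. Make tenfold serial dilutions. Spot equal volumes on your standard selective and growth-control plates, keeping the controls on the same plates as the test pair.
4. Incubate at 30°C for about three days, and photograph everything at the same time.
5. Confirm that all strains grow comparably on the growth-control plate, that the positive control grows under selection, and that the negative controls do not.
6. Immunoblot the fusions, including those in the negative controls, to show that the blank spots come from cells expressing their proteins.

You can then claim a specific interaction in the split-ubiquitin assay. Show the selective and growth-control plates side by side, and make the figure on your standard medium without inhibitor.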